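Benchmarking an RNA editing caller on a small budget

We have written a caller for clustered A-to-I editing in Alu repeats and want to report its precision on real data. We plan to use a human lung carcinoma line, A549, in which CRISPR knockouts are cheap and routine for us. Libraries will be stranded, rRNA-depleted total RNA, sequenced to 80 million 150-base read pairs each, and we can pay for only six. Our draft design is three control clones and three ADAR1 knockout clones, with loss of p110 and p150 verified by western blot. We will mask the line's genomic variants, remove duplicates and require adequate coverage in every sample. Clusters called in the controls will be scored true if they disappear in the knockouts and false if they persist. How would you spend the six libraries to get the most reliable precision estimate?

An inosine reads as G whichever enzyme made it, and your knockouts would still have ADAR2. ADAR1 does most Alu editing, but ADAR2 can act on the same duplexes and may gain access once its competitor is gone. A real cluster could therefore persist and be scored false, though results differ between labs on how much Alu editing ADAR2 sustains without ADAR1. I expect ADAR2 activity to be modest in A549, but if your caller makes only a few percent errors, even a little residual editing could account for much of the apparent error rate.

Most other sources of persistent mismatches are either handled or are exactly what you want to count. Masking removes the line's known variants, stranded libraries separate A-to-G from T-to-C, and duplicate removal limits amplified errors. Misalignment between Alu copies should occur in both genotypes and be correctly scored false. Mutations private to one clone could vanish in the knockouts, but will rarely form clusters of A-to-G changes.

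A false cluster could also disappear because its transcript is no longer expressed. Your coverage rule largely excludes that, although a borderline artefact can still slip below the calling threshold by chance and be credited as true. This is a good reason to keep three negative libraries.

The cells themselves pose a further risk. Unedited double-stranded RNA activates MDA5, PKR and the OAS/RNase L pathway, so complete knockouts may die, leaving you with clones that retain some activity. Your blots for both isoforms guard against that, though clones may be harder to recover than usual. Interferon signalling in the survivors should mainly change which transcripts have enough coverage to score.

I would spend the six libraries on three control clones and three ADAR1/ADAR2 double knockout clones. Extra knockouts are cheap for you, and ADAR3 is catalytically inactive, so I am fairly confident that persistence would then mean error. Confirm the ADAR2 disruption by sequencing the ADARB1 alleles, since a scarce protein can look absent on a blot. Then score disappearance from the raw A and G counts at the control sites, so that narrowly missing a call does not count as losing the editing.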